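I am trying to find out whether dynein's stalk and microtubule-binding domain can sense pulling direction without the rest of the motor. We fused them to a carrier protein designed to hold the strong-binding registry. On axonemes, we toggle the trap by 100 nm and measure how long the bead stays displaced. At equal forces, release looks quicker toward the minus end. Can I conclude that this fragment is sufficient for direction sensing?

You cannot conclude that yet. Toggling loads the bond so suddenly that it can speed forward release in a fragment that behaves symmetrically when pulled slowly. The evidence is limited to one construct and the mechanism is unproven, so check your own preparation.

Leave the trap in place and sweep the stage in both directions at 225 nm/s with a stiffness of 0.025 pN/nm. For tight binding, use 90 nm/s and 0.06 pN/nm. Count only events beginning with the bead centered. Take the loading rate r(F) from the slope over each event's last 200 ms, then calculate k(F) = r(F)p(F)/S(F), where p is the density of rupture forces and S is the surviving fraction. Bootstrap the errors and compare the directions' rupture forces with a Kolmogorov–Smirnov test.

Lay each curve over its toggle counterpart. If they diverge, report a protocol-dependent asymmetry and try different rise times. Include the whole motor domain without nucleotide to show that your sweeps can detect asymmetry. Finally, check the registry by cross-linking the stalk helices and comparing with a similarly cross-linked motor domain, since fusion alone may not hold it.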